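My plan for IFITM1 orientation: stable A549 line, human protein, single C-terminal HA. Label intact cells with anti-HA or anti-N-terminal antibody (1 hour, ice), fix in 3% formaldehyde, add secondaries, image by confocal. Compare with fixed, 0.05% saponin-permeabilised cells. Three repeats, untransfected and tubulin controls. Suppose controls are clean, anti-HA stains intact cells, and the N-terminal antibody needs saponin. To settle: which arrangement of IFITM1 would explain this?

Antibodies cannot cross an intact plasma membrane, and labelling on ice suppresses endocytosis. Because the primaries are applied before fixation, any leakiness caused by formaldehyde should not give them access to the interior. Damaged cells could expose a cytoplasmic HA tag, but they would also stain for tubulin and the N-terminus. The clean controls therefore place HA outside, while staining after saponin shows that the N-terminal antibody works and that its epitope is normally behind the membrane.

The remaining concern is whether HA changes the orientation of so small a protein. To mislead, it would have to drive a normally cytoplasmic end across the bilayer. HA is only nine residues long, with no signal sequence or membrane-spanning segment, and it is attached to a polar tail beyond the last hydrophobic stretch. Orientation depends mainly on that stretch and its flanking charges, which remain in place. An effect on trafficking or abundance is conceivable, but a reversal is unlikely.

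The arrangement that explains the result is IFITM1 at the plasma membrane with its N-terminus in the cytoplasm and its C-terminus outside the cell, a type II orientation. This requires an odd number of membrane crossings. With two hydrophobic segments, the simplest model has the first lying in or against the cytoplasmic leaflet and the second spanning the bilayer. The staining establishes the positions of the ends for the labelled surface population, while the position of the first segment remains an inference.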